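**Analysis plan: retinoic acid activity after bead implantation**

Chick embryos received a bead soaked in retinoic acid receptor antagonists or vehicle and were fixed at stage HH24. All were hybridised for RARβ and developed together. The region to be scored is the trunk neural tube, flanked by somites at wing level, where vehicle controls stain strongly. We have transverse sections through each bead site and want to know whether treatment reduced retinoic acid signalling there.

RARβ underreports activity in the late chick tailbud, where Crabp2 is needed and trunk staining cannot vouch for local sensitivity. Here the scored tissue is the trunk neural tube itself, where RARβ is a useful readout, so we will use it as planned. An observer blind to treatment will grade staining beside each bead as strong, weak or absent at matched axial levels. We will compare groups with the embryo as the unit. Weaker staining with antagonists will be read as reduced signalling, without inferring retinoic acid concentration.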